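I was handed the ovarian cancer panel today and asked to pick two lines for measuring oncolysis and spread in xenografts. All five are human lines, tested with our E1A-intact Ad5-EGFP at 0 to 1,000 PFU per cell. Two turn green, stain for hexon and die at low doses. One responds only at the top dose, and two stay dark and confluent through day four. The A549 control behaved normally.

Most people would start by ranking the lines on fluorescence and killing, then take the best two. Is there any reason for me to do otherwise?

That ranking misleads when mouse lines are being chosen for immune studies. Infection in those cells can halt after E1A expression, and a dark, surviving line may still gain MHC I and CD80 and respond in an immunocompetent host. There I would let an E1A blot determine what to keep.

My lines are human, though, so the species barrier behind that concern is absent. They are also meant to model lysis and spread, which is what these readouts bear on. Finding E1A in a line that never makes hexon or dies would not change my choice.

I will use the ordinary ranking. I'll normalize day-four viability to mock, compare the doses that halve it, and check that EGFP and hexon agree across replicates. The two sensitive lines go forward, once I have confirmed that they engraft and that green foci expand in culture. The dark pair can go back in the freezer.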